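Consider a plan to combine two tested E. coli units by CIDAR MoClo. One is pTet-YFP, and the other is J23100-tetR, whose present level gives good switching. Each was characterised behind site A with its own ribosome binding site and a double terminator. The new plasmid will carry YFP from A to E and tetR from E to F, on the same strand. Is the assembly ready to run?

In checking such a plan, look for any short promoter that was tested beside one sequence and will be used beside another. The boundary of a catalogued part need not be the boundary of its function. Polymerase contacts DNA upstream of the -35 box, which probably explains why a tiny assembly scar can alter transcription so much.

Here the repressor's promoter is the one displaced. J23100 yields about twelvefold less behind E than behind A. With TetR depleted, YFP may stay partly on, and a sound circuit design would look faulty.

The plan should therefore be revised to preserve those four bases. Put J23100-tetR first, behind A, and move pTet, which happens to be fairly insensitive to these scars. If the order cannot change, do not insert an untested spacer, however neutral its design. Build a J23100 reporter library with 36 random bases after site E, and screen two 96-well plates for the site A level. Retest and sequence the matches, move spacer and promoter as one part, and measure the completed circuit both induced and uninduced.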